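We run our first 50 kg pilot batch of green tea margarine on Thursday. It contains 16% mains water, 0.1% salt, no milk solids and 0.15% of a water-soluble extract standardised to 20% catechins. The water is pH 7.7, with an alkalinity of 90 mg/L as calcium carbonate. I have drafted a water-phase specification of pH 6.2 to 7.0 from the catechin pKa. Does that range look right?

Expect something nearer pH 4.3, and hold the specification until you have tested the powder. Your range accounts for only a fifth of it. The balance may include acid that protects the catechins, and you have little buffering to absorb it. The salt will hardly matter.

First, ask the supplier about acidulants, carriers and solution pH. My figure reflects just one commercial extract whose acid content is unconfirmed, so yours could differ.

Then make the deciding measurement. Your dose divided by the water fraction is 0.15%/0.16, or about 9.4 g/L. Stir 0.94 g into 100 mL of mains water and base the draft range on its pH.

To cover changes in the supply, repeat this in distilled water and, if it reads below 4.5, titrate up to 4.5. Your alkalinity is 90/50, or 1.8 milliequivalents per litre. A base demand above that predicts a water phase below pH 4.5.

On Thursday, melt some margarine at 80 °C, collect the water and measure it at room temperature alongside an extract-free control. Then finalise the limits.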